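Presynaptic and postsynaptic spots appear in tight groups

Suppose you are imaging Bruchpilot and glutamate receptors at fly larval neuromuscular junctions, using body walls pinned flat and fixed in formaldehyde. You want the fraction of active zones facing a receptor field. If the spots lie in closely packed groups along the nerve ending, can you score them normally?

Rejecting these groups as fixation clumps would throw away real anatomy. Aggregation creates false partners when isolated synaptosomes are handled in suspension, where particles can meet and stick. In a pinned body wall, the terminals remain attached to their muscle throughout fixation, and each bouton normally holds multiple active zones.

There is therefore no reason to replace the fixative or add a particle-mixing control. Keep the formaldehyde, collect stacks that resolve individual spots, and score receptor apposition by your usual rule.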